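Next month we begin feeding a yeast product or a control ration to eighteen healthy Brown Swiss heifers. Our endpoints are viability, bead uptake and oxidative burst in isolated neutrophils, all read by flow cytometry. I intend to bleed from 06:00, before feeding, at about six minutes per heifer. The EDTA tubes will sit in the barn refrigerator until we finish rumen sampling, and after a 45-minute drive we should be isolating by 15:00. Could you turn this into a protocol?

The essential change is to start isolation by 09:00. Your first tube would otherwise wait nine hours, and refrigeration does not keep neutrophils from entering apoptosis for that long. Roughly one in ten is nonviable in promptly processed blood, rising to one in five around six hours. By twelve, a third or more are apoptotic. Buying ACD tubes would not rescue the schedule.

1. Count three hours from the first heifer. Deduct 45 minutes for the drive, 10 for packing, 10 for handover and 30 for surprises. You have 85 minutes to bleed, whereas eighteen heifers need 108.
2. Divide them into three mornings of six, with three per ration, always before feeding. Pay a driver to leave as soon as the tubes are packed, and have a colleague waiting at the bench. Rumen sampling can then continue. Isolating at the barn is another option.
3. Write down bleeding and isolation times for each tube, and interleave the rations so that their delays match. Bead uptake can change even during the first three hours.
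4. Label cells with a granulocyte marker, annexin V and propidium iodide. Keep the scatter gate wide, removing only debris, or you will discard dying cells unnoticed. Calculate viability as neutrophils negative for both stains over total neutrophils. Propidium iodide alone misses early apoptosis.
5. Specify the glucose concentration in your medium. Because glucose boosts burst, it might hide a weakness present in the animal, so consider parallel wells with none and with 7.2 mM.
6. Rehearse with duplicate tubes, isolating one straight away and one after the longest expected wait. Tally how many preparations reach 80% viability as well as taking the mean. During the experiment, graph each endpoint against delay.

Three hours is a practical limit drawn from sparse data, and little is known about the interval between three and six. Accept a longer wait only if your own duplicates support it.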